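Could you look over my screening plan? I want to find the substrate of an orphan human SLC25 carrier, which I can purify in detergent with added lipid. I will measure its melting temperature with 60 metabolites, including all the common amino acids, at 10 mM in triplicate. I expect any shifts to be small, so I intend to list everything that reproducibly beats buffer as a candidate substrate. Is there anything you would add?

Add other proteins. At 10 to 50 mM, glycine and alanine raise the melting temperatures of mitochondrial carriers that have unrelated substrates, so both could make your list without being transported. Triplicates only establish that a rise is real. Size will not settle it either, since these amino acids can give around a degree or less at 10 mM and a true substrate may give under two.

1. Purify several SLC25 members with known, unrelated substrates, such as the phosphate, ADP/ATP and dicarboxylate carriers.
2. Test your hits and glycine on these and on the orphan at 10 and 50 mM, in triplicate, keeping buffer, detergent and lipid identical.
3. From each melting temperature, subtract that of the same protein without compound.
4. Compare the shifts across proteins at each concentration.

A small rise shared about equally by the other carriers probably reflects general stabilization, so leave it off your list. If that empties the list, report no convincing candidate and widen the library. Take into transport assays whichever compounds shift the orphan alone or clearly more, glycine and alanine included.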